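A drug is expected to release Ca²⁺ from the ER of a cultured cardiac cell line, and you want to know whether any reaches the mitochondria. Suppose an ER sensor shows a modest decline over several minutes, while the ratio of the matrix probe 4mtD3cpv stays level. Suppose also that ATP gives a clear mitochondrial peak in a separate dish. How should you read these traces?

Repeat the recording with mito-R-GECO1 on sister coverslips before interpreting them.

**1. Why doesn't the ATP peak settle the matter?**

It shows only that the probe reports a large transient. With resiniferatoxin in one cardiac line, a slow leak can raise the mito-R-GECO1 signal while 4mtD3cpv stays flat, despite responding to ATP. Your drug and cells may share that risk.

**2. Would a mito-R-GECO1 rise prove Ca²⁺ uptake?**

No. Its extra signal probably reflects higher affinity, with a listed Kd of about 0.14 µM against 0.6 µM, but the probe also responds to pH. It lacks ratiometric correction too, so run a time-matched vehicle for drift alongside a matrix pH control.

**3. What should you conclude from the paired recordings?**

If only mito-R-GECO1 responds, call the signal Ca²⁺ once pH cannot explain it or blocking the mitochondrial Ca²⁺ uniporter removes it. If both probes detect only ATP, verify ER release and titrate the drug. Report no detectable transfer only if both remain flat.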